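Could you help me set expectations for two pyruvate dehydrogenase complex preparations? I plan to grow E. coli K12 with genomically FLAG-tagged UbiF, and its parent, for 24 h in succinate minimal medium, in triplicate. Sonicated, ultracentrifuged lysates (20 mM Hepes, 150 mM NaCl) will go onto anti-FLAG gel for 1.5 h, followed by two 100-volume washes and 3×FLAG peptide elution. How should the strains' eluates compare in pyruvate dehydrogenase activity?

The complex starts out in similar amounts in both strains. Cells growing on succinate still need it to make acetyl-CoA from pyruvate, and tagging UbiF, a ubiquinone biosynthesis hydroxylase, should not change its abundance appreciably provided that the tagged strain grows normally.

Sonication releases it into the soluble fraction. At roughly 5 MDa and 60S, however, it sediments much like a ribosome, so a long, hard ultracentrifugation could leave most of it in the pellet. A shorter clearing spin would leave more in solution. This loss could greatly reduce yield, but should affect both strains equally.

At the gel, the question is whether tagged UbiF carries the complex with it, selecting a special subpopulation. That would require an association stable enough to survive two large washes. UbiF's established partners are other ubiquinone biosynthesis proteins, and there is no good reason to expect such an association with pyruvate dehydrogenase. Direct retention by the antibody or matrix is more plausible, because a large assembly with many repeated subunits can turn weak contacts into persistent binding. That route is equally available in the parent, and the small amount of tagged UbiF is unlikely to saturate the gel.

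Much of the complex will probably leave in the flow-through and washes. Peptide should release material held at antibody binding sites, while material stuck to the matrix will mostly stay behind. These mild conditions should preserve activity, although thiamine diphosphate and magnesium can be lost and should be supplied in the assay with pyruvate, CoA and NAD⁺.

The two eluates should therefore have similar pyruvate dehydrogenase activity, representing ordinary native complex recovered independently of the tag. Absolute yield may be low and needs measuring. Compare total activity per equal lysate input, since UbiF and its partners add protein to the tagged eluate, and assay the pellet and flow-through if recovery is poor.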